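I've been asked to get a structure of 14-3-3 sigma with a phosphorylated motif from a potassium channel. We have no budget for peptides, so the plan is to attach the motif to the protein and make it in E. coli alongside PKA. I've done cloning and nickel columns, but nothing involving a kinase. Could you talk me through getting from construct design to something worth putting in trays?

I'd fuse the motif to sigma truncated at residue 231, using a flexible linker of about four residues and a cleavable N-terminal His tag. Make the linker from glycine and alanine, with no serine or threonine. PKA may phosphorylate a linker serine just before the motif's arginines, and that segment can then bind backwards in place of your site. Keep five or so native residues either side of the phosphosite, but if the motif ends the channel, stop exactly there, since its carboxylate contributes to binding. PKA prefers arginines two and three residues upstream. For a poor match, use the native kinase or a phosphoserine incorporation strain. Clone a serine-to-alanine control too.

Co-transform BL21(DE3) with PKA on a plasmid with a compatible origin and different resistance. Induce at OD 0.6 with 0.5 mM IPTG and grow overnight at 20 °C. The cells supply the ATP.

Run nickel, cleave the tag and run nickel again, which also removes any His-tagged PKA. Follow with anion exchange to separate phosphoforms, then gel filtration in 20 mM Tris pH 7.5, 150 mM NaCl and 1 mM TCEP. Avoid phosphate buffer, which competes for the groove.

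Look for an extra 80 Da by intact mass, or a Phos-tag shift, absent from the control. If phosphorylation is incomplete, incubate with purified PKA, 1 mM ATP and 10 mM magnesium chloride, then repurify.

Once you have one clean, singly phosphorylated species, screen at 10 and 20 mg/mL, favouring PEG conditions. If it aggregates or won't crystallise, change the linker length first.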